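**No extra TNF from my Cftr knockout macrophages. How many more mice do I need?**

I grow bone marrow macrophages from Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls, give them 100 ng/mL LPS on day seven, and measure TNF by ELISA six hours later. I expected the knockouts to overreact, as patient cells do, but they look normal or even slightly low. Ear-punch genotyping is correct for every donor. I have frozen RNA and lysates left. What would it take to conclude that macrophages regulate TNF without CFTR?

**Best answer**

Most people would first add mice, or switch to controls carrying the same transgene. Neither will help, because both groups probably contain CFTR. The human transgene that rescues this strain's gut has an intestinal promoter, but it is also expressed in macrophages, at roughly the RNA level of normal mouse Cftr. That pushes your comparison toward showing nothing. The expression is not confined to one colony, so ordering new stock is unlikely to fix it.

**The essential change is to use donors without the transgene.** Take Cftr-null, F508del or G551D mice with wild-type littermates, and ask whether the line is also gut-corrected. If intestinal obstruction rules these out, delete floxed Cftr with LysM-Cre, use Cre-matched controls, and measure deletion efficiency.

Then check the differentiated macrophages, including your frozen samples:

1. Treat the RNA with DNase. Run a mouse-specific RT-qPCR targeting the disrupted region and a second assay that detects human CFTR. Genotyping and mouse primers cannot reveal human transcript.
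2. Include wild-type macrophages, human epithelial cells that express CFTR, and reactions without reverse transcriptase.
3. If your second assay recognizes both species, a signal there with none in the mouse assay points to the transgene. Sequence the product to exclude leftover mouse transcript.
4. Calculate ΔCt as CFTR Ct minus reference gene Ct, and ΔΔCt as mutant ΔCt minus wild-type ΔCt. In the cross-species assay, relative abundance is 2^(−ΔΔCt), provided both species amplify with similar efficiency.
5. Blot with an antibody recognizing both species, ideally beside transgene-free null cells. Point mutants can keep RNA and protein, so confirm those functionally instead.

Report your present cells as lacking mouse Cftr but probably expressing human CFTR. It is plausible, though unproven, that the human protein is what keeps their TNF down. Repeat the stimulation in verified deficient cells before deciding whether CFTR matters.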